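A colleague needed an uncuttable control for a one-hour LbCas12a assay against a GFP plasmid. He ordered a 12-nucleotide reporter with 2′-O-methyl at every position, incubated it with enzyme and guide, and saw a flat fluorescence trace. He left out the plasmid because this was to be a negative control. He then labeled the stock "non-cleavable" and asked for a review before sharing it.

The label is premature, because without target the enzyme was never switched on. Activated LbCas12a cuts both fully 2′-O-methyl and fully phosphorothioate reporters, so expect this trace to rise when plasmid is added.

He should reorder with locked nucleic acid (LNA) at all twelve positions, the only one of these chemistries to protect completely. Mixing LNA with DNA just slows the cuts or changes where they fall. Because support is limited and laboratories disagree, the replacement also needs testing.

Use 50 nM each of enzyme and guide with 20 nM target at 37 °C. Read candidate and DNA reporters separately at 200 nM for over an hour, including target-free wells. Calculate (F − F0)/(Fmax − F0) from the signal with target (F), without it (F0), and from equimolar, identically labeled, fully digested DNA (Fmax). The candidate should remain indistinguishable from zero while DNA rises strongly.

Then sample a 500 nM reaction over time, heating aliquots at 65 °C for 10 minutes. Approve the stock if a 20 percent polyacrylamide, 8 M urea gel shows only persistent full-length material.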